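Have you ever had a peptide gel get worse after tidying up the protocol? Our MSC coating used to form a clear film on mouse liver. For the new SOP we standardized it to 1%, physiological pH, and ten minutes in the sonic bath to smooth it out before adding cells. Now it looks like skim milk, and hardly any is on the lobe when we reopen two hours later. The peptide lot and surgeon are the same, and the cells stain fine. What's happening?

Most likely neutralizing is making the peptide aggregate before it reaches the liver. If it is RADA16 (PuraMatrix), it has little net charge at physiological pH, so the fibers clump. Sonicating then breaks the clumps into fragments, giving a milky suspension that washes away while leaving the cells healthy. It probably needs to finish assembling on the tissue to hold together.

Drop the neutralization and sonicate only the acidic, salt-free stock. Skipping the bath alone leaves clumps that can kill cells. Mix peptide in 10% sucrose with an equal volume of cells in HBSS at the last moment, aiming for 0.8 to 1.0% final. That gives pH 4 to 5, which MSCs generally tolerate for an hour, but check yours against saline. Apply immediately to a lightly blotted lobe, and let tissue fluid or a few gentle drops of buffered saline set it in place. Give it two to five minutes before closing.

To confirm, make four cell-free tubes at 1%, using the old and new pH, each with and without sonication, and note when they cloud. Put them on warm, wet spare liver, wait five minutes, then tilt and rinse. Cloudiness in both neutral tubes implicates pH, while failure only after sonication points to fragmentation or bath heating, so shorten that step and keep the water cool. Milky gel can pass a tilt test, so recheck retention in a mouse at two hours.

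If all four fail, check whether 1% differs from your old final concentration after adding cells, and return to that recipe. Discard the milky batch, and write the order of addition and a clarity check into the SOP.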